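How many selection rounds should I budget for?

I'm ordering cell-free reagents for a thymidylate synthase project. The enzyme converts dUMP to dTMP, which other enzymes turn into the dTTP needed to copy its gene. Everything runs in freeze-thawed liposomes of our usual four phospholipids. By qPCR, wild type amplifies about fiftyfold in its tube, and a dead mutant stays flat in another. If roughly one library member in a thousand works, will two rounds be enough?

Your controls were in different tubes, whereas library members will be neighbors. Thymidine nucleotides may pass between liposomes despite being charged, so fiftyfold amplification could mean only severalfold enrichment.

Try about 30 mol% cholesterol to improve retention. Encapsulate each control separately, then incubate them individually and mixed 1:1 after the final thaw. Extra mutant replication in the mixture reveals cross-feeding. Include your old membrane, since 30% is only a provisional, partial remedy.

Budget from the mixture, using R = wild-type fold amplification divided by mutant fold amplification. Reaching half active takes roughly log(1000)/log(R) rounds, or five if R is 4.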